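A rapamycin-recruited lipid phosphatase is not necessarily silent before you add rapamycin. In HEK293 and CHO cells, expressing Pseudojanin (PJ, a combined 4- and 5-phosphatase) with its membrane anchor almost abolishes KCNQ1/KCNE1 current without any rapamycin. In HEK293 cells, expect to lose about half even with PJ alone, or with the 5-phosphatase-only version plus anchor. Results differ between labs, so check this in your own system. The usual test of PIP2 dependence, normalising each cell to its pre-rapamycin current, misses whatever has already been lost.

**Why it happens**

The loss requires PJ's 5-phosphatase activity: catalytically dead and 4-phosphatase-only versions leave the current intact. Surface and total levels of tagged channel show no detectable change. One possible explanation is that unrecruited enzyme lowers PIP2 slightly, enough to silence a very sensitive channel. Another is that days of expression cause substantial lipid loss or secondary changes.

**What to do**

1. Prepare channel-expressing cells with active phosphatase plus anchor, with dead phosphatase plus anchor, and with neither. Match DNA dose and expression time between the active and dead groups.
2. Select transfected cells by fluorescence, and do not exclude cells for having little current. Requiring a healthy current discards the most affected cells.
3. Record without rapamycin at a fixed time after break-in. Two minutes works.
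4. Divide end-of-pulse and tail currents by capacitance, and compare these densities between groups.

A PIP2 reporter at the membrane does not replace this comparison. On limited imaging evidence, Tubby still sits at the membrane before rapamycin with the same constructs that suppress the current.

If too little current remains, first try lower or briefer expression, or consider a voltage-sensitive phosphatase. Neither is an established fix, so repeat the baseline comparison after any change.

**Limits**

The suppression occurs with 500 ng each of PJ and the LYN11-FRB anchor, 48–72 hours after transfection, and also affects KCNQ1 alone in CHO cells. Kir2.1 and hERG baselines in HEK293 cells are not detectably reduced, even though recruiting PJ abolishes Kir2.1 current. Whether the problem extends to KCNQ2/3, other recruitable phosphatases or cardiomyocytes isn't established, so run the comparison whatever your channel or tool.

**The decision**

If active and dead baselines match, add rapamycin and compare after/before ratios with time-matched dead controls. If the active baseline is lower, report that loss, and read any rapamycin response as describing only the surviving current.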